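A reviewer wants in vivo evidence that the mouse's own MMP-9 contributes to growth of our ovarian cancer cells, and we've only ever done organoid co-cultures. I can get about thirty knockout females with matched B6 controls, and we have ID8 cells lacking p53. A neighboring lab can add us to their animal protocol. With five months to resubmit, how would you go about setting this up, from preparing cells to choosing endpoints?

I'd compare intraperitoneal growth in knockouts and controls, which models ovarian spread and should fit your deadline.

1. Submit the amendment now, covering the strain, cells, implantation sites, personnel and ascites. Confirm the knockouts are on B6, and use littermates or cohouse age-matched females of the same substrain.
2. Expand and bank low-passage cells, with mycoplasma and rodent pathogen testing. Check their MMP-9 by zymography, since tumor-derived enzyme could mask the effect.
3. At eight to twelve weeks old, inject five million washed, log-phase cells in 200 µL PBS, alternating genotypes. Run two staggered cohorts of about fifteen per genotype, blinded.
4. Take the first at around five weeks, with omental tumor weight as the primary endpoint. Also record peritoneal nodules and ascites volume.
5. Follow the second to humane endpoints, typically around six to eight weeks in controls. Record weight and girth twice weekly, checking daily from week four for distension, pallor, labored breathing and poor condition. Ascites hides weight loss.
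6. Stain for MMP-9, F4/80, Ly6G, CD31 and Ki-67 to identify the host source and its consequences.

Allow six weeks for approval, ten for the mice and four for analysis. Intrabursal injection is better if the reviewer specifically means primary ovarian growth, but needs surgical skill and more time. Avoid the flank here, as it lacks the relevant stroma.

A host gene can affect growth at one site and not another, though that may not hold for MMP-9 in this model. If the genotypes look alike, limit your conclusion to peritoneal growth, and test the bursa before ruling out a role in the ovary.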